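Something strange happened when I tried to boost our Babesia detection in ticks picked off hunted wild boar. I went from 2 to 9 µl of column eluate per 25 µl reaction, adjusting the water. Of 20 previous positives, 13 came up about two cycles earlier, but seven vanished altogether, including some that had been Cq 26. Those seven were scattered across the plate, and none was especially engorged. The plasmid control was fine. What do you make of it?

My best bet is inhibition in those seven extracts. Using 4.5 times more template should gain about 2.2 cycles, just as the other 13 did, but eluate now makes up 36% of the reaction instead of 8%. A Cq 26 sample doesn't vanish by chance, and the plasmid control can't reveal this because it contains no tick extract.

These are the causes I'd consider, likeliest first.

1. Inhibitors came through from the ticks themselves. Ticks taken off hosts can be inhibitory even when flat and column purified, with some extracts failing completely while the rest amplify normally. That fits your pattern, but it isn't seen in every lab, so confirm it with the test below. Less template is the simplest fix. You could also try BSA at about 0.4 µg/µl final, an inhibitor-tolerant mix or an inhibitor removal column.
2. Ethanol or guanidine salts carried over from the columns. This varies from tube to tube regardless of engorgement, so check whether the seven share an extraction batch. Clean them up with beads or a fresh column. In future, add a second wash, dry spin for three minutes at full speed in a fresh collection tube, and keep the column clear of the flow-through.
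3. Those extracts contain too much total DNA. This is less likely without heavy engorgement, but measure them and keep the input below roughly 500 ng per reaction.

The quickest test is to rerun the seven and two well-behaved extracts at 2, 4 and 9 µl, with and without about 1,000 copies of your plasmid, alongside the same spike in water. If eluate is short, run just 2 µl unspiked and 9 µl spiked. Recovery at 2 µl with a failed or delayed spike at 9 µl confirms inhibition. If the spike is fine and they stay negative even at 2 µl, suspect degradation or a sample mix-up, and re-extract any remaining material.

For routine screening, I'd return to 2 µl and add replicates for sensitivity, since even 5 µl can fail. Validate the volume by spiking your Babesia plasmid into 40 to 50 negative extracts across all feeding stages, and go lower if any fail. Add an internal amplification control to every well, though it may survive inhibition that stops your target. Don't trust any negatives obtained at 9 µl until you've retested them at the validated volume.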